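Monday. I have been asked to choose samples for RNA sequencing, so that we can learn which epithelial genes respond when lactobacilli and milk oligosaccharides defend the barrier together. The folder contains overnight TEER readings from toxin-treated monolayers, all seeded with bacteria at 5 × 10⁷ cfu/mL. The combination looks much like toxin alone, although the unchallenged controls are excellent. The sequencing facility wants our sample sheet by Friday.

These readings come from bacteria growing on the cells all night, so a small inoculum can become dense by morning. Above 10⁷ cfu/mL, synergy can disappear, and I might be sequencing wells with no protection to explain.

First I'll titrate tenfold from 10³ to 10⁸ under toxin, with and without oligosaccharides, provisionally expecting a peak near 10⁵. I'll sequence the dose where combined protection most exceeds the separate effects added together. Healthy unchallenged controls cannot exclude overdosing, and medium at pH 5 won't disqualify a protective dose.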